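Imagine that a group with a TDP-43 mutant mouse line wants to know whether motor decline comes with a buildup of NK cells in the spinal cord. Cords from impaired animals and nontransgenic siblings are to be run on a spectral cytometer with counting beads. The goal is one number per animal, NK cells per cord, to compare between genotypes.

The natural first move is to count CD45+CD3−NK1.1+ events and subtract the control mean. Consider, however, what feeds that count. Each CD3-negative population contributes its size times the fraction crossing the NK1.1 threshold:

Count = aL + bG + cM.

Here L, G and M are lymphoid cells, microglia and other myeloid cells, and a, b and c are their stained fractions. The total can therefore grow while aL stays fixed.

In symptomatic SOD1-G93A cord, b exceeds its wildtype value, and other stained myeloid cells are also more frequent, with at least one antibody combination. Not all labs find the same, and for TDP-43 mice these terms need measuring.

To obtain them, backgate live, single, Fc-blocked cells from the gate in each genotype. CD45-intermediate CX3CR1+ events give bG, and CD45-high F4/80+ events give cM. Using CD11b alone would wrongly move mature NK cells into those terms. If both terms are small in both genotypes, the count approximates aL. Otherwise, try gating them out and recounting.

Since aL still rests on one NK marker, require NKp46 or CD49b as well, and apply the bead conversion to that population.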